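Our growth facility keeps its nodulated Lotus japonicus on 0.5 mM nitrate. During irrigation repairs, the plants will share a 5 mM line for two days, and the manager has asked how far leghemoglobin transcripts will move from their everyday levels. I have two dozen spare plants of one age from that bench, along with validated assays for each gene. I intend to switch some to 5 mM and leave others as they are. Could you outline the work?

Your question starts from the plants' everyday state, which makes 0.5 mM the correct control. That background causes trouble when it stands in for no nitrate, because it can already depress leghemoglobin transcripts and conceal part of the full response. Your manager is asking only about the step up from the current feed, and your design measures exactly that.

Randomly split the plants into three sets of eight. Leave one on its normal supply, add 4.5 mM KNO₃ to bring the second to 5 mM nitrate, and add 4.5 mm KCl to the third to check for a salt effect. After two days, sample nodules from all three in the same session.

Quantify Lb1, Lb2 and Lb3 individually, correct for amplification efficiency, and scale to the geometric mean of two stable reference genes. Provided the KCl set tracks the normal set, give the percentage decrease as 100 × (1 − expression at 5 mM / expression at 0.5 mM). Label it as a transcript comparison between low and high nitrate, stating both concentrations.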